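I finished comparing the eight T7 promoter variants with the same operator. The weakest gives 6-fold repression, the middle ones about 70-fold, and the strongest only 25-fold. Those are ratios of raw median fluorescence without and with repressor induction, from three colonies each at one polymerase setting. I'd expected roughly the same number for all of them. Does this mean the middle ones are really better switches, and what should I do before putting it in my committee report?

Not necessarily. The same operator could give this pattern, because raw ratios are compressed at both ends. With the weakest promoter, the repressed signal is probably mostly autofluorescence. For example, true values of 500 and 5 become about 6-fold once you add a background of 100. With the strongest, the unrepressed signal may be hitting its maximum or the detector's limit. Repressed T7 promoters keep a leak roughly proportional to promoter strength times polymerase level, and it goes on growing after ON saturates. The middle ones may therefore have the better ratio only at this polymerase setting.

First, subtract the median of reporter-free cells grown and measured the same way, and recalculate for each colony. Where the repressed signal is indistinguishable from background, report repression as a lower bound. Then plot corrected OFF against ON on log axes, where equal ratios fall on a line of slope one and saturation bends the strong end upward.

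For the strongest variant, check for off-scale readings, slow growth and, if you have cytometry data, a second population. Then rerun it alongside a middle variant at two or three lower polymerase settings. If its ratio climbs toward the middle variant's, saturation is the likely explanation. If it stays low, try more repressor to see whether that is limiting, though it won't remove the residual leak.

In the report, show ON and OFF separately, with individual colonies and the background marked. If there's no time to rerun, say that apparent repression peaked at intermediate strength under this one condition, and that background at the weak end and growing leak with saturated output at the strong end may account for the difference.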